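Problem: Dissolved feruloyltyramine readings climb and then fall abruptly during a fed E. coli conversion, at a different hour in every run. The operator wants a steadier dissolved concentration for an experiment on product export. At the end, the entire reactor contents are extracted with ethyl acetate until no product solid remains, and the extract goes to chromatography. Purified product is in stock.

Seed the broth as usual. Add product crystals at feed start, at roughly 5% of the expected final product, and confirm by supernatant assays that the spike has gone. Their surface lets product deposit before much supersaturation builds.

Seeding can backfire when the precipitate must be collected on a coarse filter that passes cells, because seeded broth may clog it. Here all the product is dissolved by extraction, so filterability does not matter. Subtract the seed when calculating yield, and do not expect a higher titer or an end to the initial respiration dip.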